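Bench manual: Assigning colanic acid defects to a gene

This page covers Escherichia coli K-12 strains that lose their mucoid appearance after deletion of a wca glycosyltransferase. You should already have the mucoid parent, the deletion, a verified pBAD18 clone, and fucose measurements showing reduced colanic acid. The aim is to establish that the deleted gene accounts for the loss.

1. Transform parent and deletion with the clone and, separately, empty vector, which provides your baselines.
2. Grow each without glucose at zero and 0.2% arabinose. Some genes need induction, but it can also suppress polymer and imitate failure.
3. Compare fucose per cell at equivalent growth phases, starting with zero arabinose. Leakage can supply enough enzyme, so consistent restoration there establishes complementation.
4. Disregard failed rescue at any dose where the clone impairs the parent's output or growth, because overexpression is doing harm. How often this happens is unknown, so check every clone.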